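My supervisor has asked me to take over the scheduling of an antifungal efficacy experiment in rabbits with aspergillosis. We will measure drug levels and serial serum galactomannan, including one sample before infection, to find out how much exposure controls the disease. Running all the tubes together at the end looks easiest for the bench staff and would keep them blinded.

The later tubes can wait, but I must see baselines before committing animals. A healthy rabbit can run high and stay high, leaving its treatment response unreadable even after baseline subtraction. By the end, I couldn't replace it.

So I'll test during acclimatization, before surgery, with a preset cutoff (0.5 initially, checked against our uninfected rabbits), and swap out any still positive on a fresh bleed. I'll retest within a day before inoculation and randomize only with results in hand. How often this happens is uncertain, so our first batch will guide how many spares I book.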